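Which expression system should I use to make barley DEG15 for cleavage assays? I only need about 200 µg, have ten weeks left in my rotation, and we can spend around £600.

I'd try E. coli, with a cleavable His-MBP tag to help solubility, and start a plant backup now. A litre or two should give you 200 µg, but soluble bacterial Arabidopsis DEG15 can act as a general protease without specific PTS2 processing, possibly through incomplete folding. Barley may differ, so test before scaling up.

Order a codon-optimised gene already cloned into a T7 vector, allowing roughly £250 to £400 and two to three weeks, or clone it yourself if you have barley cDNA. Make a catalytic serine to alanine mutant by PCR and purify it alongside, to show that cleavage isn't due to bacterial proteases.

Try small BL21(DE3) cultures first, using Rosetta for native cDNA. Induce at an OD600 of 0.6 with 0.1 to 0.2 mM IPTG, grow overnight at 16 to 18 °C, and compare soluble and pellet fractions. Purify on nickel resin in 50 mM HEPES pH 7.5, 300 mM NaCl and 10% glycerol, leaving out serine protease inhibitors such as PMSF. Desalt, check on a gel and assay the same day, since it can degrade overnight at 4 °C. Freeze spare single-use aliquots at -80 °C.

Test activity before removing MBP, since the fusion may work as it is. Incubate about 0.5 µg with 2 µg of precursor at pH 8 and 30 °C, sampling over four hours and overnight. Require a clean drop of 3 to 4 kDa on a 12% gel for both thiolase and glyoxysomal citrate synthase. Don't rely on malate dehydrogenase, which even unrelated proteases can cut to mature size. Try with and without 1 to 5 mM calcium, which favours the processing dimer of the watermelon enzyme, though even calcium plus calmodulin may not rescue a bacterial prep. Prepare the substrates while you wait for the gene, and tag their C termini because the N terminus is cut off.

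If you have no specific processing by week five, switch to transient expression in Nicotiana benthamiana, provided a neighbouring lab has plants and vectors, and apply the same test. Wheat germ translation is quicker for a simple test of cleavage, but 200 µg would strain your budget. Insect cells only make sense if someone nearby already runs them.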